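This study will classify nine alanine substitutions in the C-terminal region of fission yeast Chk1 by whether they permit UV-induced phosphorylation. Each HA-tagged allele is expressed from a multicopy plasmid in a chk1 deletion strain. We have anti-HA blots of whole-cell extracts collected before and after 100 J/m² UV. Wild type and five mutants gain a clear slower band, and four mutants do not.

The five shifting mutants will be scored positive. The other four will remain unresolved pending follow-up, because multicopy expression reduces the shifted fraction and a substitution could make it invisible even beside a shifting wild type.

We will prepare irradiated and untreated cultures of these four, wild type, S345A and empty vector. For each, 10 mg of protein, extracted with phosphatase and protease inhibitors, will be rotated at 4°C with a depleting amount of mouse anti-HA for one hour, then with protein A beads for another. After three washes, the boiled eluate will be split between two 8% gels for phospho-S345 and rabbit anti-HA blotting.

A reproducible induced phospho-band of any strength will count as positive. Its absence will be reported as "no detectable S345 phosphorylation" only with recovery comparable to wild type, a wild-type response and blank negative controls. Poorly recovered samples will be repeated.

Because the false-negative rate is unknown, calls will be checked against UV survival, and any functional negative will prompt a review of sensitivity. No conclusions will be drawn about other sites.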